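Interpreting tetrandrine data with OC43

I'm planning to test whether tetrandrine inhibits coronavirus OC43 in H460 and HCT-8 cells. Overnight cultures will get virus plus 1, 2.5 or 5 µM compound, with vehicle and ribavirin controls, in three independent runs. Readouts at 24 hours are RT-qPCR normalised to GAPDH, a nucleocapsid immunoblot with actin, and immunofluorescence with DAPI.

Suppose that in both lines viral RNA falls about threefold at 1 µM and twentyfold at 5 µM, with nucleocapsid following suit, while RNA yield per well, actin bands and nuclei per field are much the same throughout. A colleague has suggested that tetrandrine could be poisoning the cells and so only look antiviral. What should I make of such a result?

You should read that result as dose-dependent inhibition of OC43 infection by tetrandrine in both cell lines. Poisoning would not be a credible explanation for it.

Your colleague's question is reasonable, because tetrandrine can harm cells at higher concentrations or with longer exposure. However, for cell loss to account for a twentyfold fall in viral RNA, most of the monolayer would have to be dead or badly damaged. You would then see fewer nuclei and recover less RNA per well. Both measures are steady, as is actin, and they come from the same doses and time point as the viral measurements. Normalising to GAPDH also means that you are measuring less viral RNA per amount of cellular material, which simply having fewer cells would not produce.

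Cells can be stressed without detaching, but the dose pattern argues against that explanation too. Viral RNA is already down threefold at 1 µM, while five times that concentration still leaves cell number and RNA content intact. The matching fall in nucleocapsid confirms the effect by a separate method, and agreement between two lines makes a quirk of either one unlikely.

You can report that tetrandrine reduced OC43 RNA by about 67% at 1 µM and 95% at 5 µM after 24 hours, with a parallel reduction in nucleocapsid and no evident cell loss. Showing the nuclear counts and RNA yields beside the viral data will answer your colleague directly.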